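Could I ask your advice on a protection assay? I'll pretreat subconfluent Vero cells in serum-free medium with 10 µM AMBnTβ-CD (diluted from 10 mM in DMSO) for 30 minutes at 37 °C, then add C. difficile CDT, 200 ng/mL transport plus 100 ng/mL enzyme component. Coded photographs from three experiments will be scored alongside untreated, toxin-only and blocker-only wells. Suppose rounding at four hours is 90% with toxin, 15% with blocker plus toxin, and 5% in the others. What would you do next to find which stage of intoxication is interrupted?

Let's start with what else goes into the well. Diluting 10 mM to 10 µM leaves 0.1% DMSO. To explain the result, that would have to remove nearly nine tenths of the toxin-dependent rounding. Vero cells ordinarily tolerate this concentration well, and substantial membrane effects generally need far more, so solvent protection is implausible. We can match DMSO across future wells, and the blocker-only result already argues against overt toxicity.

Now we draw the route. CDTb binds its receptor and oligomerises, CDTa docks, the complex is internalised, and CDTa passes through the CDTb pore to ADP-ribosylate actin. Our blocker is a positively charged cyclodextrin with sevenfold symmetry, well suited to plugging that kind of pore. Translocation is therefore our leading candidate, although rounding alone cannot distinguish it from the other steps.

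So we treat the protection as real and work along the route. First we check that less actin is modified inside protected cells, by lysing them and labelling the remaining unmodified actin with fresh CDTa and biotin-NAD. Protected cells should retain a strong signal. We then test the blocker directly on CDTa and actin without cells, where we expect no inhibition. Next we measure binding of both components at 4 °C, and their uptake after warming, expecting these to be largely preserved.

The most informative experiment is to bind toxin in the cold, inhibit the normal endosomal route with bafilomycin A1, and give a brief warm acid pulse to drive entry across the plasma membrane. We add blocker after binding and include a neutral-pH control to confirm that entry depends on the pulse. Protection here, with binding and enzyme activity intact, would place the block at pore formation or translocation, the result I expect. Blocking current through preformed CDTb channels in a lipid bilayer would then support direct pore plugging.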